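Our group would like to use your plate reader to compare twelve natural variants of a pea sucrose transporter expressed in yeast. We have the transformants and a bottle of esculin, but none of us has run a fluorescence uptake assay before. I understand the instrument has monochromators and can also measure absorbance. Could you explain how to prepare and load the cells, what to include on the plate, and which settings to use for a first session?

Load the cells with esculin in tubes or a deep-well block, wash them, and then read fluorescence and cell density in the same plate.

1. Grow three independent transformants per variant in selective medium to an OD600 of about 1, alongside empty vector and ideally Arabidopsis SUC2.
2. Pellet 1 ml of each and resuspend in 200 µl of 1 mM esculin in 25 mM sodium phosphate, pH 4. The acidity drives uptake.
3. Shake for an hour at 30°C, protected from light.
4. Wash three times in cold buffer without esculin, resuspend in 200 µl, and transfer to a black, clear-bottomed 96-well plate.
5. Include buffer blanks, cells without dye and an esculin dilution series to check detector linearity. Duplicates of all the transformants will still fit.
6. Shake, then read from the top at 367 nm excitation and 454 nm emission, with bandwidths of 10 to 20 nm. Fix the gain so that the brightest well is near 80% of maximum.
7. Read OD600, diluting if it exceeds about 1. Subtract blanks, divide fluorescence by OD600, and subtract the vector value.

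Before ranking variants, run your reference variant for 15, 30 and 60 minutes and choose a time when uptake is still linear. If it's a low-affinity SUT4 type, 1 mM may leave it at background, so also try 8 mM at pH 5. Results vary between labs, so check that it exceeds matched vector cells and that 20 mM sucrose lowers uptake. Confirm interesting differences with GFP fusions or radiolabelled sucrose, since expression and esculin preference also affect the signal.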